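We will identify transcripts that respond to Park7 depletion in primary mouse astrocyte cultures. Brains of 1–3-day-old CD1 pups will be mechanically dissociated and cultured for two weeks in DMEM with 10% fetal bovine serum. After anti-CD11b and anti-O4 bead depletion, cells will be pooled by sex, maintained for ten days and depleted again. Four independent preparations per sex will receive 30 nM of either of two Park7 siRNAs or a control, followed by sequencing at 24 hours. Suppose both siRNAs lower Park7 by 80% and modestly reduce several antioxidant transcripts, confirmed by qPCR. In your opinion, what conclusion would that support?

Let's start with what else could lower these transcripts. An siRNA can repress unintended targets through its seed sequence, but two different sequences are unlikely to hit the same antioxidant genes by chance. Transfection stress is shared with the control, so we have little reason to blame that either.

Next we should ask whose RNA we are reading. Microglia express antioxidant genes strongly, but after two rounds of depletion few should remain. Because each preparation is split across treatments, we would need both siRNAs to change that small population selectively, which is unlikely. Microglial markers in the sequencing data give us an easy check.

Then there is timing. An 80% fall in Park7 mRNA at 24 hours may mean a much smaller fall in DJ-1 protein, which is fairly stable. That could keep the response modest and hide later targets, but it would not create a concordant change. A blot would tell us how much protein was lost.

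So we can conclude that Park7 knockdown modestly lowers these antioxidant transcripts in astrocyte-enriched neonatal cultures, supporting a role for Park7 in maintaining their expression. We have not yet shown direct regulation, Nrf2 involvement or reduced resistance to oxidative stress.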